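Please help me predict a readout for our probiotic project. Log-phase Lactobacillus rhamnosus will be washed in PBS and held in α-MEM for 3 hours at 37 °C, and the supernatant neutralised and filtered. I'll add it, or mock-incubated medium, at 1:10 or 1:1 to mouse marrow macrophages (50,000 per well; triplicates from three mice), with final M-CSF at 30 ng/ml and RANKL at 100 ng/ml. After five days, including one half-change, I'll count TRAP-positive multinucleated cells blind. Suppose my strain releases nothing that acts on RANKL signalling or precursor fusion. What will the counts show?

The counts should be about the same as in the matching mock wells at both 1:10 and 1:1. With those M-CSF and RANKL concentrations, you should see plenty of TRAP-positive multinucleated cells by day five, with no consistent downward trend as the supernatant increases. Absolute numbers will vary between mice, so average the triplicates and compare treatments within each mouse.

The other way to lose osteoclasts would be for the supernatant to kill or starve their precursors, but your preparation makes that unlikely. Washing removes the spent broth, neutralisation removes the acidity, and filtration removes bacteria that could otherwise grow in the wells. The bacteria also have only three hours in ordinary culture medium. Standard α-MEM contains about 5.6 mM glucose, so even complete fermentation would yield only roughly 11 mM lactate, or 5–6 mM after mixing 1:1. Macrophages tolerate that at neutral pH and generate similar amounts themselves. Even in that extreme case, the fresh half of the mixture supplies glucose, and the half-change replenishes it. At 1:10, these differences are much smaller still.

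Because M-CSF and RANKL are at the same final concentrations throughout, the precursors receive the same survival and differentiation signals in every well. If your strain releases nothing that affects signalling or fusion, expect treated-to-mock ratios close to 1 at both dilutions, within ordinary well-to-well scatter.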